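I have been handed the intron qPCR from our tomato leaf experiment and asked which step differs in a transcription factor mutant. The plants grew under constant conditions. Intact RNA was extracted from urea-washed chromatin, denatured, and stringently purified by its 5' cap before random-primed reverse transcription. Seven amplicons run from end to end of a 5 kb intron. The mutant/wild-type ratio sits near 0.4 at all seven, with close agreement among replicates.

A level ratio ordinarily points to initiation. Is there any reason to doubt that here?

The reading goes wrong when a chromatin preparation carries excised introns that are degraded slowly. They add signal toward the 3' end and can flatten the nascent gradient, so that faster splicing lowers every amplicon equally. But these samples were purified by the cap. An excised intron has no cap, and denaturation stops it from riding along on capped RNA. Those molecules were removed before the cDNA was made.

I can therefore use the ordinary nascent model, S(x) = F[(L − x)/v + 1/ks], with position x, intron length L, productive initiation rate F, elongation speed v and processing rate ks. Faster processing would depress the 3' ratios most, and a change in elongation alone would also produce a tilt. Changing F scales all positions together, which is what I have.

I will confirm the reference normalization, calculate the slope and mean ratio for each biological replicate, and attach confidence intervals. My summary will say that the data support productive initiation at roughly 40% of the wild-type rate.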